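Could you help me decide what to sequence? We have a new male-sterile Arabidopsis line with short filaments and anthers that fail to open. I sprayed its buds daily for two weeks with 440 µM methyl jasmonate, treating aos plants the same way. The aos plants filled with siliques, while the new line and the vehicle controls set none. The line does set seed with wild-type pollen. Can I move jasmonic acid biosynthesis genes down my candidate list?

A failed spray rescue is informative only if the compound can work by that route. The trouble arises with polar conjugates: even the active hormone JA-Ile essentially fails as a spray, and finding it in whole flowers doesn't prove delivery. Free jasmonic acid is unreliable too.

You applied methyl jasmonate, which rescues reliably, and that same treatment restored your aos plants. Take the negative at face value. A simple shortage of jasmonic acid is unlikely, so prioritize genes for downstream activation, perception, signaling and stamen development, and proceed with mapping.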